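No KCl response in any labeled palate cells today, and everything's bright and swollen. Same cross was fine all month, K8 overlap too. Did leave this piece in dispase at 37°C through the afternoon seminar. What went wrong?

The long, warm dispase incubation almost certainly killed or badly injured the cells. Overdigested tissue, sitting for hours without fresh oxygenated solution, loses its ion gradients. The cells swell and fill with calcium, so the indicator is already bright and KCl can't raise it further. With a month of good responses and K8 overlap, there's no reason to suspect the cross.

I wouldn't collect data from this piece, since even cells that recover would be unreliable. If you have tissue that missed the long digestion, test it with the same solutions, and a normal response will settle the matter.

Next time, go back to the timing that worked all month. A typical starting point is 1 to 2 mg/mL dispase II for 15 to 30 minutes at 37°C, checking every five minutes toward the end and stopping as soon as the epithelium peels. Rinse three times in cold, enzyme-free Tyrode's, because serum won't reliably stop dispase, then allow 20 to 30 minutes of recovery in oxygenated buffer at room temperature. Look for a dim baseline and a reversible response to a brief pulse of 50 mM KCl before starting the experiment.

If a properly timed piece also looks swollen, remake the solutions and check for about 300 mOsm and pH 7.4, with KCl replacing an equal amount of NaCl in the stimulus. When a seminar gets in the way, leave the undigested tissue in oxygenated buffer on ice and start the enzyme when you get back.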